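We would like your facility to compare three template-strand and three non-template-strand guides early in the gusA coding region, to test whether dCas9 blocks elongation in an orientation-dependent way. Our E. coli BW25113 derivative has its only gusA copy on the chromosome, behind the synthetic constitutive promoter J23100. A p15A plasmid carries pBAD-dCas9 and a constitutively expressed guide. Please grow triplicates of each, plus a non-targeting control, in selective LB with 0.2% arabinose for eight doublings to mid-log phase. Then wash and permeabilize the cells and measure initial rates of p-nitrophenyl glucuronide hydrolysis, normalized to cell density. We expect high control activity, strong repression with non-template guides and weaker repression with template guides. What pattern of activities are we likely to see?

Your prediction requires that dCas9 is adequately induced and that enzyme activity tracks recent gusA transcription, so it is worth following that chain in your strain.

BW25113 lacks the araBAD catabolic genes but retains arabinose regulation and uptake, so 0.2% arabinose should induce dCas9 without being consumed. That dose is well above the range where patchy induction is the main concern, and LB without added glucose should cause little catabolite repression.

Glucuronidase is stable, so enzyme made before induction could mask repression. However, eight doublings dilute it 256-fold, to about 0.4% of its starting level. Even if dCas9 takes two doublings to accumulate, carryover is only around 2%. That could blur differences among the very best guides, but it would not hide the contrast between strong and weak repression.

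Native gusA needs a glucuronide inducer, which would ordinarily leave little activity in LB. Your only copy is driven by J23100, so that requirement is removed and there is no second copy to add background. Permeabilization likewise removes dependence on the glucuronide transporter. Washing clears the coloured medium, and initial rates normalized to density should then reflect enzyme content. The non-targeting control carries the same general burden of dCas9 expression.

That leaves the roadblock itself. Guides overlapping a promoter can repress from either strand by preventing initiation, but yours lie in the coding region, where the relevant encounter is with elongating RNA polymerase. When the guide pairs with the non-template strand, polymerase meets the PAM-proximal face of the complex and is stopped efficiently. When it pairs with the template strand, polymerase arrives from the other side and can more readily displace the complex. Individual guides will differ in efficiency, but three per orientation should let you see a large strand effect above that variation.

You are therefore likely to see the pattern you expect. The control should be high, the non-template guides should leave roughly a few percent to a fifth of its activity, and the template guides should range from partial repression to nearly control levels. The experiment can go ahead as you have described it.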